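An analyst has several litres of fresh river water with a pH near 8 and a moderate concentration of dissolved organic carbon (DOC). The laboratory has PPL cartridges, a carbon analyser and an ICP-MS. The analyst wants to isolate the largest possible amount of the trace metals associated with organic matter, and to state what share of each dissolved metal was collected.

**1. The water should be acidified to pH 2 before loading. Why, when acid dissociates metal complexes?**

Leaving the pH alone protects complexes, but most are then too charged to stick to the sorbent. Protonation raises carbon retention roughly fourfold, which more than repays the loss. Comparing pH 2 with pH 8, the metal yield ratio equals the carbon yield ratio multiplied by the fold change in the extract's metal per carbon. Copper gives about 4 × 0.5 = 2, and cobalt about 4 × 1 = 4. Nickel roughly doubles, and chromium rises tens of times from almost nothing.

**2. What is the full bench procedure?**

Filter the water and set aside portions for DOC and total dissolved metals. Add trace-metal-grade HCl to the rest until it measures pH 2. Condition the cartridge with methanol followed by 0.01 M HCl. Load slowly, staying within about 1 mmol carbon per gram of sorbent, so that 0.5–1 g serves for a litre. Rinse with two cartridge volumes of 0.01 M HCl and dry under nitrogen. Elute with at least 5 mL methanol per gram, and weigh the eluate to find its volume. Evaporate a portion completely, redissolve it in 1 M nitric acid with a rhodium internal standard, and sonicate for 10–15 minutes before ICP-MS.

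**3. How should the outcome be checked and reported?**

The expected gains rest on limited evidence, so extract replicates at both pH values and compare blank-corrected yields and metal/carbon ratios, watching the chromium blank. Recovery is extracted metal divided by total dissolved metal loaded, and may be only a tenth or less for copper and cobalt. UV-digest before measuring totals with chelating resin, or cobalt can read severalfold low. Report metal extractable by PPL at pH 2. Acid may redistribute metals or promote chromium(VI) reduction, so add inorganic spike tests and a natural-pH extraction if native forms matter. Do not expect the copper and nickel gains at mid-estuarine salinity or above.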